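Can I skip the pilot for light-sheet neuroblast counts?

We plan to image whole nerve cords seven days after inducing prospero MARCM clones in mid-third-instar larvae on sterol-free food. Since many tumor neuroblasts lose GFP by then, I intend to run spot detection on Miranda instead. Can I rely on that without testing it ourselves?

No. Miranda reveals cells that GFP misses, but it also stains normal neuroblasts, and nobody should assume the resulting count is more accurate, as that hasn't been demonstrated.

Image induced larvae and uninduced siblings on the same diet at three and seven days, detecting each channel separately. If the counts match, keep GFP. If clusters found only after induction acquire GFP-negative cells, use Miranda. Start by trying sparse induction and counting adjoining extra cells, leaving out those at normal control positions. Quote GFP totals as minimums, and require a Miranda decline before claiming regression.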